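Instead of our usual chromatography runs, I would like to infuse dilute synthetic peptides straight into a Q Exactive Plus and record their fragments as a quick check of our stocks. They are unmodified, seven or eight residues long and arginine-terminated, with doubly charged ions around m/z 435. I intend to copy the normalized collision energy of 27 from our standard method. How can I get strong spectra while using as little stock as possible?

Your collision energy is the setting to change. Whether infused or eluted from a column, these peptides usually give the most fragment signal on this instrument at a direct energy of 10-12. Converting your normalized 27 gives roughly 21, too far away for small adjustments to find the peak.

With the spray steady, select direct collision energy and average several scans at the minimum, 10. Move up two units at a time, comparing summed fragment intensity, until it clearly weakens. Save the best value for each stock, even when that is the very first one.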